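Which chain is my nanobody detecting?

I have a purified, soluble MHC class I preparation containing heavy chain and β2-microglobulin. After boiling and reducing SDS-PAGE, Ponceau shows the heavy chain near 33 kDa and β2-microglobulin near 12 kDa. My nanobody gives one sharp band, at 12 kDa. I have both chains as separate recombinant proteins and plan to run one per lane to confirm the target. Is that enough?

Best answer: Yes, that plan suits your sample, and β2-microglobulin is the expected target.

Testing chains individually can mislead when binding partners run at nearly the same position, as histones H2A and H2B do. Overlapping partners can apparently reassociate on the membrane once SDS washes out, so a nanobody that needs both may give one band while recognizing neither alone. In that situation you would add lanes containing the partners together, then confirm by overlay and ELISA.

Your chains do form a complex, but your Ponceau stain puts them about 20 kDa apart. The heavy chain is on a different part of the membrane and cannot supply part of an epitope at 12 kDa.

Run a ladder, the original preparation and each recombinant chain, matching the amount of each chain to that in the preparation. Keep your gel conditions, check the transfer and probe as before. Give a duplicate strip detection reagents only. If β2-microglobulin reacts while the heavy chain and control strip stay blank, assign the band to β2-microglobulin.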